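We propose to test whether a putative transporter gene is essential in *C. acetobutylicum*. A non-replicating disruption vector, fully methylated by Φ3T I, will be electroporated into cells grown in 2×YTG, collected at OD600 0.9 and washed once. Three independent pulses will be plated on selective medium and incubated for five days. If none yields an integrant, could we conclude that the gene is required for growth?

Restriction of the incoming DNA is the obvious objection, but your methylation deals with it. My concern is that you would be interpreting the absence of a rare event in cells collected fairly late in growth. The age of a culture can affect how well it transforms, possibly because younger cells take up DNA more easily, and repeating an inefficient attempt may only repeat the zero.

Cells taken at 0.9 may give just a few thousand transformants per microgram with a replicating plasmid, and integration is far rarer. A dispensable gene could therefore be declared essential.

Please specify harvest at OD600 0.2–0.25, about five times the culture volume, and two washes in cold anaerobic buffer. Add DMSO to 10% and allow at least four hours of recovery. Such a preparation can be a thousandfold better, yet still gives only about 10–20 integrants. As experience elsewhere is mixed, measure each batch's efficiency with a replicating plasmid, and include a comparable vector aimed at a known dispensable gene. Empty plates would begin to suggest essentiality only if that control reliably gave integrants.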